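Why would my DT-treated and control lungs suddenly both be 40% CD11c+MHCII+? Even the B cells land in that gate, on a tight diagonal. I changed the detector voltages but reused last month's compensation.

It's almost certainly the old compensation. Spillover values depend on detector voltages, so changing them invalidates the matrix. B cells are MHCII bright and mostly CD11c negative, and undercompensated MHCII signal spilling into the CD11c channel would put them on exactly that tight diagonal in both groups.

You can probably rescue the data. Run unstained and single-stained controls at the exact voltages used for these lungs, which are normally recorded in the FCS files. Use the same antibodies, especially for tandem dyes, with positives at least as bright as your samples. Calculate a new matrix and apply it in place of the old one. Only off-scale signals would force you to reacquire.

The quick check is that B cells return to being MHCII positive and CD11c negative. If the diagonal persists, look at unstained lung. A diagonal there means autofluorescence, whereas one only in stained samples suggests dead cells or nonspecific binding, so tighten the viability and singlet gates and use Fc block next time.

Before judging depletion, exclude B cells and Siglec-F+ or CD64+ cells, since alveolar macrophages are CD11c high and very autofluorescent. True DCs should be a few percent of CD45+ cells at most in control lungs. Compare absolute counts if you can, because neutrophil influx after DT distorts percentages.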